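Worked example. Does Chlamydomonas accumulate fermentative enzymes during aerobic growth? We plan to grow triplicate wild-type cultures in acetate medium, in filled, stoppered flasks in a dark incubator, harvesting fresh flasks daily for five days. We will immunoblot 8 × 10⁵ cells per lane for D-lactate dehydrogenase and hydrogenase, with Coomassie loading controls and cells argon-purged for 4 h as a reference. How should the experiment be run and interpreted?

First ask whether these cultures would be aerobic. Air-saturated medium holds roughly 250 μM oxygen. Darkness prevents photosynthesis, and a filled, stoppered flask admits essentially no air. At a rough respiration rate of 100 nmol per million cells per hour, the oxygen would last a few hours at 10⁶ cells per ml, or about a day at 10⁵. Growth would then stall, because dark growth on acetate requires respiration.

Most or all harvests would therefore be oxygen-starved. Hydrogenase would probably be induced, and any D-lactate dehydrogenase band could reflect either constitutive expression or induction. Resemblance to the argon reference would simply mean that both samples were anoxic, however even the loading.

Instead, grow shallow, well-shaken cultures with gas-permeable closures, or bubble them with air. Confirm dissolved oxygen at each harvest, and denature the cells quickly so that pellets do not sit anoxic. Hydrogenase should then be low relative to the argon reference, and a substantial D-lactate dehydrogenase band would indicate aerobic accumulation. The stoppered flasks cannot answer the question, so the cultures must be aerated.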